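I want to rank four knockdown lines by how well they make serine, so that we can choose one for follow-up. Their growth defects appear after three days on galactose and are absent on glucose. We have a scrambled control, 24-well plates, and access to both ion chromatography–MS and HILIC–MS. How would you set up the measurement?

Because your phenotype depends on a diet, it is natural to think that the label must come from that diet too. Yet ingredients that feed a pathway slowly give little signal, whereas a fast tracer can report before a long-established state has time to unwind. Galactose enters glycolysis slowly, and glutamine scarcely labels 3-phosphoglycerate, so with either you would risk ranking noise.

Use galactose to establish the defect and glucose to read it. At 72 hours, spike concentrated [U-¹³C₆]glucose into each well without replacing the medium, using the lowest dose that works in a pilot. Extract triplicates at 10 and 30 minutes, which should be brief enough for a galactose-induced block to remain visible, unless glucose reverses it within minutes. Measure 3-phosphoglycerate and phosphoserine by ion chromatography, and serine by HILIC. Rank the lines by M+3 product fractions, dividing by the 3-phosphoglycerate fraction as a rough correction if that varies.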